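A malaria researcher would naturally assume that if a domain fused to the DNA-binding protein TetR turns on a reporter, the domain activates genes. Yet in *Plasmodium berghei*, TetR alone can drive expression, by an unknown mechanism, so an idle domain can appear active.

Someone staining cultured marrow might equally trust any signal above a tube lacking the antibody. But mast cells bind even irrelevant antibodies, probably through their granules, and are assigned to the wrong lineage. Both researchers credit one feature with what the rest of the molecule does.

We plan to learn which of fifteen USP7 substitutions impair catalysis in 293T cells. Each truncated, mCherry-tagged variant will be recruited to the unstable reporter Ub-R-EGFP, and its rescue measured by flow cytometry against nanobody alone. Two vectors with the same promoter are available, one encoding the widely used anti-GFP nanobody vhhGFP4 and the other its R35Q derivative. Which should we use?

Again the control omits a whole component, so whatever that component does by occupying space will be scored as specific activity.

| Case | Feature credited | Other source of signal |
|---|---|---|
| Parasite | Activating domain | TetR on DNA |
| Marrow | Antigen recognition | Nonspecific sticking |
| USP7 | Ubiquitin removal | Protein held on the reporter |

We should therefore suspect that crippled variants could pass as functional. The size of the error has to be known from this system: on unmodified vhhGFP4, dead USP7 rescues almost fully, beyond the nanobody-only level, perhaps by covering the reporter or its ubiquitin chains.

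A matched control sets a usable baseline in the first two cases, but here it would only reveal that hardly any range remains. Choose R35Q, whose looser grip restores dependence on catalysis while costing only about half the active enzyme's rescue. Include wild-type and catalytically dead USP7 in that vector, and verify that they separate well. Score each variant by dividing the mCherry level at which wild type crosses a fixed EGFP threshold by the level that the variant needs.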